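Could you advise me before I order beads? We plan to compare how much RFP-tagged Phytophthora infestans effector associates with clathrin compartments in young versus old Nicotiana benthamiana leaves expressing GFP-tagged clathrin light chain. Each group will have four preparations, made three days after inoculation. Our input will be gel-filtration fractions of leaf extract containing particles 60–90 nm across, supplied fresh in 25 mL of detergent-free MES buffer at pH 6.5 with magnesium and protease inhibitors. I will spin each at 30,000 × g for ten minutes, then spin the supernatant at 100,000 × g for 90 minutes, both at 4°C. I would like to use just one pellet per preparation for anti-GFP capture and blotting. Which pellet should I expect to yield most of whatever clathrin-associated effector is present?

What should particles of this size do in the two spins? For coated vesicles 60–90 nm across, I would assume a sedimentation coefficient of roughly 200 S, or 2 × 10⁻¹¹ seconds. In the first spin they would travel about 2 × 10⁻¹¹ × 30,000 × 9.8 × 600 = 0.0035 m. In the second they could travel 2 × 10⁻¹¹ × 100,000 × 9.8 × 5,400 = 0.11 m. With 25 mL giving a path of several centimetres, the first should collect a small share and the second nearly all the rest.

Could the effector be on larger clathrin-bearing membranes that pellet early? In crude extract I would take that seriously, since plasma membrane sheets and endosomal clusters could carry much of it. Your input has already been selected by size, however, so those should be largely absent.

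Could the vesicles have clumped since fractionation? That would move them into the first pellet, but the fractions are fresh, gel filtration dilutes them, and the beads that could cross-link them are added only afterwards. I see little reason to expect extensive aggregation.

Might the coats fall off, or the cargo escape? Mildly acidic MES with magnesium favours assembled clathrin, the absence of detergent preserves the membranes, and the inhibitors limit proteolysis. The GFP tag and any associated effector should therefore stay together.

Could leaf age change which pellet is best? It could alter vesicle numbers or effector loading, but both groups supply the same size range. Even particles sedimenting twice as fast would move only 2 × 3.5 = 7 mm in the first spin.

Which would I use, then? I would take the 100,000 × g pellet from every preparation for anti-GFP capture. I am confident that it will hold most of whatever clathrin-associated effector these fractions contain.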